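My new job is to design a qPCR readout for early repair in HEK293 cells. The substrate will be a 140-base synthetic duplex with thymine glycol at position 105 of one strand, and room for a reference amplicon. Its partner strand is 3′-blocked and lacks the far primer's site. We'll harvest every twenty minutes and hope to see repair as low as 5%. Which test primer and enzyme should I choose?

Signal from the undamaged partner would be the obvious concern, but its blocked end and missing primer site take care of that.

My instinct is to put the damage between the primers and let it stop synthesis. That would make my detection limit depend on how often a roadblock fails, since every copy that gets through is clean and doubles freely afterwards.

Taq gets through thymine glycol often enough that I'd have only about four cycles between damaged and undamaged DNA. That's 6% apparent repair before the cells do anything, more than the signal I'm after. The earliest points could disappear into variation in that baseline.

The better placement isn't one I could have deduced. A primer that covers the glycol and finishes one base further on increases the separation to five or six cycles, where I'd have expected it to hide the damage. Possibly the lesion makes the final pair behave as though mismatched. For my substrate, that means a penultimate A opposite 105 and a 3′ base opposite 104. The enzyme must be non-proofreading Taq, because a proofreader reduces the separation to roughly a cycle.

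Evidence for that position is narrow, so I'll test primers ending opposite 106, 105, 104 and 103 on pure damaged and undamaged templates, using between 1 attomole and 1 femtomole. With the most selective one that still amplifies the control well, I'll use ten touchdown cycles from 64 to 60 °C and thirty at 60 °C, and check that a 5% mixture stands clear of zero.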